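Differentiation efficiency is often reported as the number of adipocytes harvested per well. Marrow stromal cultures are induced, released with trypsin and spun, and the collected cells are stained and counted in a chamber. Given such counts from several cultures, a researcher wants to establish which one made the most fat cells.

Each count equals the adipocytes originally present multiplied by the proportion recovered. Comparing counts therefore requires knowing recovery, which depends on where cells travel.

With lipid volume fraction f, density is approximately 0.91f + 1.06(1 − f) g/mL. Setting this below 1.00 gives f above 0.4 for flotation. Skimming can thus recover almost nothing from a visibly differentiated culture.

The equation does not settle why cultures differ, which remains unknown. C3H10T1/2, mouse ear mesenchymal and human marrow stromal adipocytes can rise. After six days of induction, OP9 should leave all stages in the pellet, spanning about 7–40 µm, with many exceeding 35 µm.

That expectation is qualitative, so measure recovery. Hold back a mixed, unspun sample, spin the rest gently, and count nucleated, lipid-rich cells in the pellet and upper fractions before discarding either. Divide each total by the volume-adjusted unspun count, and repeat for cells above 30 µm.

Purification follows from their location. Collect and wash a layer that floats, and separate gently by size if adipocytes sink or particular diameters are required.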